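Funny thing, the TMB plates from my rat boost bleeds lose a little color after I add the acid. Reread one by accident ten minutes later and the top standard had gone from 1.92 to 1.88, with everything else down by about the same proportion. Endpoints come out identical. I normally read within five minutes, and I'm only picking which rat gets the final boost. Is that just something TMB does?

Yes, that's normal. The yellow product formed when you acidify TMB isn't perfectly stable and fades slowly. Going from 1.92 to 1.88 is about 2% in ten minutes, and since the whole plate moved together and the endpoints are identical, it won't affect which rat you choose. Keep reading within five minutes and give your best responder the final boost.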